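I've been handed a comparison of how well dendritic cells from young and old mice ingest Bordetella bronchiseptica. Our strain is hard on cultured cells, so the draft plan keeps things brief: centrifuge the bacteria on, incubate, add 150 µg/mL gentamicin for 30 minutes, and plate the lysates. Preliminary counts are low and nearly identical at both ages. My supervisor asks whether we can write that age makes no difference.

Writing "no difference" now could mean comparing leftover surface bacteria. When perhaps one bacterium in ten thousand is recovered from inside, even rare outside survivors bury the signal.

Thirty minutes may demand about 1 mg/mL. That estimate is loosely supported, so I'll expose our full inoculum, without cells, to 0.25–2 mg/mL for that long, wash, and plate it all. I'll use the smallest dose that repeatedly yields no growth. I'll also let the bacteria settle unaided, because centrifuging a cytotoxic strain speeds membrane damage and exposes ingested bacteria to the drug.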